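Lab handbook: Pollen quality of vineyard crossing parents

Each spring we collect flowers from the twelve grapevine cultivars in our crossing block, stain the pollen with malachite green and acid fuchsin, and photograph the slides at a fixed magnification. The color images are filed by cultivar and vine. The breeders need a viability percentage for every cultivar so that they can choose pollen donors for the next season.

These images arise from two dyes, one marking walls and the other cytoplasm, so that all grains show in the red channel and filled grains show in green. In certain cultivars, viable grains also bear little fuchsin-positive balloons, probably cytoplasm forced out during staining. They appear in green alone, where a size cutoff shared with red can count them as viable pollen.

1. Examine unprocessed images of all twelve cultivars. Balloons can be common in one and absent from the next, which distorts the ranking.
2. Separate the channels and threshold red and green individually, because their contrast differs.
3. Dilate, fill holes, erode, and apply a watershed. This makes grains solid and divides neighbors.
4. Measure hand-identified aborted grains, viable grains, and balloons across cultivars, because pixel areas depend on the optics.
5. **Set two minimum areas.** Red must sit below the smallest aborted grains, and green just below the viable grains of the smallest-grained cultivar. This is the critical step, since it rejects balloons while aborted grains stay in the total.
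6. Keep the other limits wide to retain irregular grains. Starting values are 60–800 pixels² in red, 100–800 pixels² in green, and circularity of 0.40–1.00. Adjust the areas to your measurements.
7. Score about 1,000 grains per sample, at roughly 30–280 per image, to limit sampling noise and crowding. Report 100 × summed green count / summed red count. Grain size alone is a poor substitute.
8. View the outlines on the originals to confirm that green objects are entire grains also found in red. Matching replicates cannot show this, because the error repeats.
9. Repeat the green count at the low minimum and inspect the extra objects. The filter's benefit has not been measured separately, so this establishes it for our vines.
10. Check each cultivar against manual scoring, as pooling hides individual biases. Where balloons and viable grains overlap in area, score by hand or test a requirement for a red partner.

Tell the breeders that these figures do not establish germination.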